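Clip the last residue from the docking tail of Rpt2, part of yeast's protein disposal machine, and the machine holds together. It is tempting to call the tail dispensable. Yet removing all three residues loosens the assembly, so the stump may have been holding on.

DNA sequencing offers a companion case. Stripping phosphates from unwanted fragments should keep them from picking up adapters. They probably retain some ability to join, and where fragments are very numerous, unproductive adapters tie up the sequencer's pores. In each case, something declared inactive apparently goes on working.

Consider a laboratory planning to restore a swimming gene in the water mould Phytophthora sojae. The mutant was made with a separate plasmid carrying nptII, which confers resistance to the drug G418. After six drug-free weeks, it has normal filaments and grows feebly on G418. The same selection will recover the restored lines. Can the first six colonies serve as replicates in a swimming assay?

The design equates feeble with inactive, although a small capacity spread across a large population can yield many successes. The old resistance gene resembles the stump, and the plated cells supply the numbers, as the fragments did. Several "replicates" could be unchanged mutants, suggesting falsely that restoring the gene does nothing.

Here the cure requires no further deletion. Fully silenced nptII can stay in the genome while a fresh copy provides clean selection. The laboratory should subculture until the recipient has no detectable nptII RNA and no growth on 50 µg/ml G418, then verify that cells taken through the procedure without plasmid recover only on drug-free plates. Replicates should be independent transformants of that line, purified, genotyped and shown to express the restored gene.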